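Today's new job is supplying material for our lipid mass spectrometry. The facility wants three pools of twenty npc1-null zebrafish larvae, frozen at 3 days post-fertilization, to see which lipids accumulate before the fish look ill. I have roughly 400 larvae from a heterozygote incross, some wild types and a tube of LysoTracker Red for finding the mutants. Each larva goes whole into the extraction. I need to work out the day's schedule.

Once I pool the larvae, I cannot remove a mistake, and every sibling will dilute the mutant lipid profile. My instinct is to pick while the stain is freshest, but normal larvae load almost as brightly as mutants. The useful difference comes later, when sibling olfactory placodes lose the dye and mutant placodes hold it for hours.

I will stain from 9:00 to 10:00 at 1 µM in the dark, including the wild types, and rinse three times. Then the dishes must sit in dye-free egg water until just after noon, dark and at 28.5°C. I cannot trim those two hours by rinsing harder.

Under tricaine, I will check the wild types first. If they still glow, I will change the water and wait longer. Otherwise, I will collect incross larvae with two bright patches in front of the eyes, expecting around a hundred.

I have little evidence for how cleanly this works in our line. I will genotype spare bright and dim larvae before releasing the frozen pools.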